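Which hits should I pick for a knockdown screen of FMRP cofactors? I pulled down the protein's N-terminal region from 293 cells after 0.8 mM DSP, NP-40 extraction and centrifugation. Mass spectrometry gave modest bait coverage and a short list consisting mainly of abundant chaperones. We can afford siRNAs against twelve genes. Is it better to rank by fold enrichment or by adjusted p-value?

Hold off on ranking. At 0.8 mM DSP, most bait may have pelleted with its partners, leaving either statistic to rank leftovers. Check by blotting pellet and supernatant.

Restart near 10 µM for 30 minutes at room temperature, testing zero and 0.5–100 µM, because a few twofold reductions can miss the soluble range. Keep the highest dose that raises neither the fragment's nor endogenous FMRP's pellet-to-soluble ratio. Evidence for this range is narrow, so compare partner recovery without DSP. Then choose genes from triplicate pulldowns scored against identically crosslinked, bait-free cells.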